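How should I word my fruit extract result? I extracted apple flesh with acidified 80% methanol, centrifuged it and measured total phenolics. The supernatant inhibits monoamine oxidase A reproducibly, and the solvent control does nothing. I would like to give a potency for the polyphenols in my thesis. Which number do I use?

Most people would first quote the crude IC50 in gallic acid equivalents, but that describes only the whole extract. Thaumatin-like protein can survive your extraction, and that protein fraction also inhibits monoamine oxidase A. Run extract from 20–35 mg of flesh on reducing 15% SDS-PAGE and look for a Coomassie band around 33 kDa. Separate it by non-denaturing gel filtration, collecting well past one column volume because polyphenols lag. Assay crude extract, protein and polyphenol pools against matched blanks. Quote the IC50 values of the band-free pools, using their remeasured phenolic content.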